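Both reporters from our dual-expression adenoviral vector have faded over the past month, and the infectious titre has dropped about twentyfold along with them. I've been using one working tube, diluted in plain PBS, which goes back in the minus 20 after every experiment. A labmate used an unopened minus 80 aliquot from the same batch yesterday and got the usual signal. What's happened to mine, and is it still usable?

Your working stock has almost certainly been inactivated by repeated freezing and thawing in plain PBS. I'd discard it and take a fresh minus 80 aliquot. Both reporters fell along with the infectious titre, and your labmate's result shows that the batch itself is fine.

PBS is a poor freezing buffer for adenovirus because sodium phosphate can turn markedly acidic as it freezes, damaging the capsids. With no glycerol or sucrose for protection, each cycle costs you more virus. Storage at minus 20 adds to the damage, and dilute virus also sticks to tube walls.

The surviving virus should still express, but the lost activity can't be recovered. Compensating would mean adding twenty times as much, including a load of damaged particles that could affect your cells, and the titre would keep drifting. That makes it unsuitable for anything quantitative.

Thaw the new aliquot once, keep it on ice and divide it, undiluted, into single-use portions in low-binding tubes. Around 10 to 20 microlitres is convenient. Snap freeze them and store at minus 80. If the stock is too concentrated to pipette accurately, dilute it in a proper storage buffer, such as 10 mM Tris at pH 8 with 2 mM magnesium chloride and 10% glycerol. Make dilutions in medium or PBS only on the day, and put leftovers into your usual virus waste.

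Titre one of the new portions after it has been frozen, so the number reflects what you'll actually use. Start again at your original MOI, especially if you've been increasing the volume to chase the signal, or you could overdose the cells.

It's also worth flagging this month's experiments, because the effective dose was falling throughout. Comparisons within one run may still hold if the controls worked and the signal was comfortably above background. Comparisons between days are unreliable, so repeat the important ones, particularly any negative results.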